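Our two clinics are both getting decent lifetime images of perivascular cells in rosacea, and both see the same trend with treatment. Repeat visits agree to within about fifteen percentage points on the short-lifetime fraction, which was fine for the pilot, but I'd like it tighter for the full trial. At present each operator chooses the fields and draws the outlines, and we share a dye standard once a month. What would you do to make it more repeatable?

I would standardize field selection and outlining first, since in patchy rosacea they probably contribute more variation than the instruments. Relocate each site using baseline photographs, a transparent template and the vessel pattern. Take about five fields in a preset pattern at a fixed depth below the dermal-epidermal junction, and average per visit.

Have all images outlined centrally, blinded to visit and treatment, using a written rule such as cells within 20 µm of the vessel wall, excluding lumen and fibers. Lock the fit model, binning, photon minimum and definition of the short-lifetime fraction. If that fraction is a proportion of cells, numbers matter: 25 cells give a standard error of up to ten points, and 100 about five.

Set exposure and detection thresholds to include faint cells. If you are counting mast cells at 760 nm, the long-lifetime ones tend to be dimmer, so favoring bright cells inflates the short-lifetime fraction. This may differ in rosacea, so check brightness against lifetime in your pilot images.

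Because flushing changes the tissue, allow 15 to 20 minutes of acclimatization, and keep room temperature, appointment time, skin products and probe pressure consistent. Measure the dye and instrument response every imaging day, keeping the monthly exchange as a cross-check.

Before the trial, have both clinics outline the same 20 pilot images, then scan five to ten people twice in one day, repositioning between scans. Disagreement on identical images points to outlining, while extra scatter between scans calls for more fields. If both are small, the remainder is probably day-to-day biology, and a second baseline visit will help most.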